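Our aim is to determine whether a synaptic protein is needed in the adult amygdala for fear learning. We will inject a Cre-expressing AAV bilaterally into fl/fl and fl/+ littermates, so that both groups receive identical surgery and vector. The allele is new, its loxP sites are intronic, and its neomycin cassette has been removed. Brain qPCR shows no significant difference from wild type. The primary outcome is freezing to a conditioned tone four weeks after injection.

We will add fl/fl and fl/+ groups given a vector without Cre, and measure amygdala protein and freezing in all four. Despite its design and qPCR result, the allele could be nearly null from conception, so the original contrast cannot locate the requirement, however precise the injection. We will estimate the local effect as (fl/fl with Cre − fl/fl without) − (fl/+ with Cre − fl/+ without). If control-injected homozygotes already lack protein and learn as poorly as Cre-injected ones, we will report a constitutive defect and make no claim about the amygdala.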